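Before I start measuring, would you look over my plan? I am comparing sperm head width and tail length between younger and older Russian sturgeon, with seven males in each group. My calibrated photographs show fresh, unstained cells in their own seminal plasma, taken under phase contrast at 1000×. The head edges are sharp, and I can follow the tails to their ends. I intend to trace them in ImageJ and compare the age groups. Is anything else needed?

Writing off your head widths as inflated would blame an artefact that your cells had no chance to acquire. Russian sturgeon sperm heads swell when smears are treated with Diff-Quik or plain eosin for more than a very brief dip, typically in an effort to show tails in bright field. That is when switching to Spermac pays off. Your cells were unstained, and phase contrast already shows both parts, so go ahead with the photographs you have.

Set the ImageJ scale from your calibration and hide the age labels. Choose about 30 intact cells per male by a fixed rule, taking only those that lie flat and in focus. Measure each head at its widest point and follow each tail with a segmented line. Use the same landmarks throughout, and say whether the tail includes the midpiece.

Then average within each male and compare the two sets of seven means, reporting the difference with a confidence interval. State in your methods that the dimensions come from unstained cells under phase contrast.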